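Refining a receptor model around one ligand is meant to give a pocket that picks out drugs in a computer screen. I read that keeping only models that reproduce the ligand's crystal pose can throw out the best one, possibly because a pocket moulded around an odd pose suits other compounds better.

Geneticists tracing heat-sensitive cell lines often keep only amino acid substitutions in essential genes. Yet heat can make a dispensable protein necessary, so the cause may be a complete gene loss that they filtered away. In both cases, a rule describing the expected success excludes real ones unexamined.

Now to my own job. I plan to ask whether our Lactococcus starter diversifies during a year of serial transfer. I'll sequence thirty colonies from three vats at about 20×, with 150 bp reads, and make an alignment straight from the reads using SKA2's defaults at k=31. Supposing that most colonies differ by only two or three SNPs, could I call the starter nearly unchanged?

I too have an entry rule suited to comfortable cases, and whatever fails it vanishes without inspection. Mine is that a k-mer must be seen five times. My equivalents of the odd pose and the lost gene are real variants that happen to be thinly sampled. A depth of 20× gives at most 16-fold k-mer coverage, quality filtering cuts that further, and each site must survive in most colonies. I could mistake a diversifying starter for a stable one.

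So I couldn't conclude that. At this depth, the default minimum count can discard most true SNPs. I can't simply admit everything, though, because most very rare k-mers are sequencing errors. I'll run `ska cov`, including the shallowest colonies, inspect the fit and the histogram's trough, and rerun `ska build` with that `--min-count`, probably 3. I'll interpret only the new distances, allowing for about a tenth of SNPs still being missed.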